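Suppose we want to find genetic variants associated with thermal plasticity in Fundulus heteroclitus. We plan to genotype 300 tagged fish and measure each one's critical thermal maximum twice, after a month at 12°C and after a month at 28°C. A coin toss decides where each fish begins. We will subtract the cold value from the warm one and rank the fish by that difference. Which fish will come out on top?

A quick ranking would credit fish for the toss of a coin. Those that begin with warm acclimation and testing have a cold CTmax about a degree higher than the others, with no detectable difference in the warm. Their plasticity scores are therefore about a degree smaller, and cold starters crowd the top. Individuals do vary within each order, but we have mixed a large schedule effect into the phenotype we hope to map. Randomizing only decides who receives it.

If you inherit such data, fit a temperature-by-order interaction, compare the orders at each temperature, and check the associations within each order.

To vet a schedule beforehand, keep some 15 fish cold and send 15 matched fish through warmth, a CTmax trial and your proposed cold period. Test them cold side by side, and ask whether the confidence interval excludes a gap that would reshuffle your ranks.

Here we already expect a month to fall short, and a common sequence is a reasonable attempt at a fix. So we will test all 300 after eight cold weeks and again after four warm ones, with constant-temperature controls to expose drift and retesting effects.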